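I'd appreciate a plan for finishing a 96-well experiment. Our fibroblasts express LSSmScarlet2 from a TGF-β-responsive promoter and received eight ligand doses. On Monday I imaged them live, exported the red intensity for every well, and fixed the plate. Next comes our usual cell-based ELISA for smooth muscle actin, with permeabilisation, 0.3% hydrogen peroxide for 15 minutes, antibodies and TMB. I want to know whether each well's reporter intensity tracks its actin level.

Your usual ELISA is suitable. Peroxide becomes a problem when a large Stokes shift red protein must still fluoresce after staining, because even your dose and time can quench it entirely. You recorded the reporter on Monday, and the remaining measurement is absorbance, so there is no fluorescence left to protect.

1. Permeabilise and apply the peroxide block as normal. It reduces endogenous peroxidase activity that could otherwise add to the TMB signal.
2. Apply your protein block, primary and HRP secondary with the normal washes. Leave the primary out of a few wells to measure background.
3. Develop all wells for the same time, stop with acid, and read absorbance at 450 nm.
4. Subtract the no-primary background and account for cell number as you normally do, so that crowded wells do not pass for strong responders.
5. Match the results to Monday's values by well position, and plot actin against reporter intensity with the doses marked.

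If the cells look dark in the red channel afterwards, that has no bearing on your analysis.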